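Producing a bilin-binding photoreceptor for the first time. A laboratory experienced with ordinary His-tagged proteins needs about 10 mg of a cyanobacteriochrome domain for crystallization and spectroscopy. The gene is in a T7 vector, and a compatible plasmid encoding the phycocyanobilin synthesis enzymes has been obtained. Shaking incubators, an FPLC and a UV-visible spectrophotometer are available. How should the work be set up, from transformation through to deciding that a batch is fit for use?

I would co-express everything in BL21(DE3), purify it as an ordinary His-tagged protein under dim light, and judge it by chromophore loading and photoconversion. Check which inducer the bilin plasmid needs, since some use arabinose. Co-transform, maintain both antibiotics, and test a few colonies in 50 mL cultures. A coloured pellet, usually blue or green, is the first sign of success.

Start with 4 L of LB or TB, expecting a few milligrams per litre, and adjust from the pilot. Grow at 37 °C to an OD600 of about 0.6, cool to 18 °C, and add 0.5 mM 5-aminolevulinic acid to support heme synthesis. If the bilin enzymes have their own inducer, add it 30 to 60 minutes early. Induce with 0.1 to 0.2 mM IPTG and shake overnight in darkness with good aeration, because heme oxygenase needs oxygen.

Lyse in 50 mM HEPES pH 7.5, 300 mM NaCl, 20 mM imidazole and 0.5 mM TCEP. Follow nickel affinity with tag cleavage, if available, and size exclusion in 20 mM HEPES with 150 mM NaCl. Wrap columns and tubes in foil, and monitor both 280 nm and the visible peak.

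Record spectra from 250 to 800 nm after saturating illumination with LEDs matched to each state. A good batch switches reversibly, gives one symmetrical size exclusion peak, is at least 95% pure, and shows zinc-induced fluorescence on an SDS gel, confirming covalent attachment but not the fraction loaded. A visible peak to A280 ratio near one is encouraging, but depends on the domain, so compare with published values where possible. The bilin also absorbs at 280 nm, which inflates concentration estimates.

The usual problem is excess apoprotein, probably because expression outruns the bilin supply. Lower the IPTG, add phycocyanobilin to the lysate, or try separating the forms by ion exchange or hydrophobic interaction chromatography. The best induction level depends on the construct, so include a pilot culture with tenfold less IPTG and choose by the purified protein's absorbance ratio as well as yield. For crystallization, concentrate to about 10 mg/mL, convert to the dark-stable state, and set trays under light it barely absorbs. Standard green safelights switch many cyanobacteriochromes.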